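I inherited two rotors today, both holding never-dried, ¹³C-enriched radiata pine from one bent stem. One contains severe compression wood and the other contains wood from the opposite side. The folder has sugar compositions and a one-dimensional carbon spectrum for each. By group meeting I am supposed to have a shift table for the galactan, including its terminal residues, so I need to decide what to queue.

The usual first choice would be direct-polarisation INADEQUATE with fast recycling. But that selects mobile chains, and compression-wood galactan is relatively stiff and disordered even undried. I would get broad fragments.

I'll run cross-polarisation proton-driven spin diffusion identically on both rotors, mixing for 30 ms to stay mostly within residues. Then I'll take the galactose C4 slices, at 78.5 ppm for 4-linked and 69.5 ppm for terminal units, and subtract opposite from compression wood. I'll scale first on cellulose at 89 ppm and believe only peaks that stay put as I change the scaling.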